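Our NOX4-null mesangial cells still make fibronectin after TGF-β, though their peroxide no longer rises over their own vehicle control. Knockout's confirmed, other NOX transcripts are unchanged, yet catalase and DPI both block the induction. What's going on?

My best bet is that another source supplies enough basal peroxide for induction. NOX1 can take over with its transcript unchanged, possibly because the shared subunit p22phox rises, and fold over vehicle would hide a raised baseline. This compensation isn't universal, so check it in your cells. Compare absolute, catalase-sensitive rates per cell in both lines and blot p22phox. Then transiently silence NOX1 in the knockout: both peroxide and fibronectin induction should fall.

Alternatively, your assay misses a brief or local burst, and DPI also inhibits mitochondrial flavoproteins. Sample the first hour, then try p22phox knockdown and MitoTEMPO separately.

To test whether basal output suffices, supply steady, low peroxide with glucose oxidase under DPI. If that restores fibronectin only with TGF-β present, peroxide is permissive. Check viability, phospho-Smad2/3 and heat-inactivated catalase alongside, since prolonged DPI or contaminants in the catalase could block induction nonspecifically.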